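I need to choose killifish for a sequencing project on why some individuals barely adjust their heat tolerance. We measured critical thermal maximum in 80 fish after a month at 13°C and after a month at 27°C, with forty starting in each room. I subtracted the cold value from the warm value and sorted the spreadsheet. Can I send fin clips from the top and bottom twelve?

Hold the shipment, because your bottom twelve may largely be fish that started warm. Previous warm housing and testing can add around a degree to the later cold reading, with no apparent reverse effect. Equal group sizes leave that distortion in the ranking.

Estimate the difference between starting groups, with confidence intervals, at each temperature separately. A gap only at 13°C points to lingering warm history. Take the six highest and six lowest within each group, and check that genetic associations hold in both. Next time, test every fish cold first.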